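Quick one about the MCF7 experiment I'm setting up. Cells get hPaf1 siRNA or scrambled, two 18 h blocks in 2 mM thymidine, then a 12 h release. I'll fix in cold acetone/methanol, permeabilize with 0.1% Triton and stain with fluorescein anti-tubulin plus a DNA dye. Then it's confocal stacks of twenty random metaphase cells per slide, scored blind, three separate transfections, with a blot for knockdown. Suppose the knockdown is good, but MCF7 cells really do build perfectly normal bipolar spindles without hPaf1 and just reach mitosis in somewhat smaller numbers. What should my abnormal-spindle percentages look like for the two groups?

Let's follow one cell through. It spends two long stretches stalled in thymidine, resumes replication on release, and reaches mitosis roughly 9 to 14 hours later. Our 12 hour sample should therefore catch metaphases. The stalls can leave some replication damage and occasionally extra centrosomes, and MCF7 already makes a few faulty spindles. Both groups get the same blocks, though, and we have supposed that losing hPaf1 adds no spindle defect, so this sets a shared background.

Now suppose our cell lacks hPaf1 and is less likely to reach mitosis on time. Could that skew what we score? We are dividing abnormal spindles by metaphases examined, so a somewhat smaller mitotic population only means searching more fields to find twenty. It would take a strong preference for abnormal cells reaching or lingering in metaphase to shift the percentage, and nothing here suggests one.

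Finally, our cell rounds up, builds its spindle and meets cold solvent, which fixes it within seconds, before the microtubules can disassemble appreciably. Its spindle is roughly 10 μm long and may be tilted, so one optical section, about a micrometre thick, could miss a pole and make it look monopolar. We are collecting stacks, however, so covering the whole cell depth brings both poles into view.

We should expect low, similar abnormal-spindle percentages in the two groups, probably above zero. A rough guess is 5 to 10% in each, or one or two cells per slide, with the exact baseline depending on your MCF7 stock and scoring criteria. Each cell counts for five percentage points, so individual slides might range from 0 to 15% without a consistent excess after knockdown. The reduced entry into mitosis would appear separately as a lower mitotic index.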